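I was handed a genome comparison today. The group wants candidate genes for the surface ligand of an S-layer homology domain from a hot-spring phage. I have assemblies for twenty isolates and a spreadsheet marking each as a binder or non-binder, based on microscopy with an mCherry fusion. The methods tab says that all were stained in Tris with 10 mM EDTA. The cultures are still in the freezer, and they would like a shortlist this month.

Most people would start by looking for genes present in all the binders and absent from the rest. That relies on the negatives being real, and I can't assume they are. EDTA opens up the envelope, but in doing so it sheds lipopolysaccharide and disturbs S-layers. If a ligand sits there, a binder lands in the wrong column, and my filter could discard the very genes we want.

So I need untreated cells before I need software.

1. I'll change every "non-binder" to "unresolved." That includes the Gram-negatives, tempting as they are to dismiss. An SLH domain can label intact E. coli despite the absence of its usual wall polysaccharide.
2. I'll have all twenty isolates grown to exponential phase, washed and divided in two.
3. Both halves will get about 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, for an hour at 37°C, followed by two washes. Only one half will have 10 mM EDTA during binding.
4. I'll run mCherry alone and a mutant with the conserved binding-motif arginine changed to alanine, after checking that the mutant fails on the host.
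5. I'll use phase contrast to exclude debris and broken cells.
6. I'll rebuild the spreadsheet from the untreated halves. Isolates that go dark only with EDTA are binders, and those dark both ways have no detectable binding. Brightening with EDTA gets flagged as possible masking, so I won't use those isolates as ligand-free genomes.
7. Then I'll compare genomes, examining EDTA-sensitive and EDTA-resistant binders separately too, since their ligands may differ.

The evidence for this effect is qualitative and comes from one domain, so I can't predict how many entries will change. Our own pairs will tell me. Where signal disappears, I'll also pretreat, wash and restore divalent cations before staining. Recovery would favor a cation requirement, while continued darkness would favor ligand loss, though neither would identify the molecule.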